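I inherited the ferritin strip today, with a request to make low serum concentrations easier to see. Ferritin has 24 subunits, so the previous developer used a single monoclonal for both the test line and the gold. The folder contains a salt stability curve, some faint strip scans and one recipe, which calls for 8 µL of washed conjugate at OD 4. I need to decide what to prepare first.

My instinct is to add detector, but it reaches ferritin first and could occupy the capture sites. Neither washing nor repeated subunits rules that out. Heavier coating and extra gold could each cost me signal.

I'll cross 0.5, 1, 1.5 and 2 times the minimum salt-stable loading with OD 0.5, 1, 2, 4, 6 and 8, keeping 8 µL throughout. Duplicate low sera and blanks will identify the strongest stable, clean combination. Experience elsewhere is mixed, with optima near OD 0.5 or as high as 4–6, so I must check both directions myself.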